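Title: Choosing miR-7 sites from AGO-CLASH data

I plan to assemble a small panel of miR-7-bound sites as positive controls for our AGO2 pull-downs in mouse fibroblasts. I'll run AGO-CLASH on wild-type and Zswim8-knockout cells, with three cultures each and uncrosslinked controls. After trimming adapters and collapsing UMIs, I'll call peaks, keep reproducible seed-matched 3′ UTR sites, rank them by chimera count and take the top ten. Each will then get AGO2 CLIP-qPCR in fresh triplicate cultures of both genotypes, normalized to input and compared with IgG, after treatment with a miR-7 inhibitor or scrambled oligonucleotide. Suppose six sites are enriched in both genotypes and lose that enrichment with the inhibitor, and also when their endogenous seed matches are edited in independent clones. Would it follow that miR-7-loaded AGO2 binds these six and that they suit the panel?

The claim we need to support is that six particular sites are bound by miR-7-loaded AGO2 and give dependable pull-down signals. Let's see what else could produce the proposed results.

We can start with the ranking. Chimera counts reflect transcript abundance, crosslinking and ligation efficiency as well as occupancy, so the top ten need not be the tightest sites. That would matter if we were comparing affinities or describing typical targets. For positive controls, however, a bias toward abundant, easily recovered sites is useful. Ligation could also create misleading pairs, but the follow-up CLIP-qPCR uses fresh cultures and does not depend on chimeras.

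Next comes the knockout. ZSWIM8 drives target-directed microRNA degradation, so losing it can raise miR-7 and populate sites that are normally almost empty. Our discovery list might therefore favor sites that work only in knockout cells. These six are also enriched in wild-type cells, though, which removes that worry.

Could we be seeing sticky RNA, or AGO2 guided by another microRNA nearby? The IgG comparison addresses general background, and neither explanation predicts sensitivity to both the miR-7 inhibitor and the seed edit. The inhibitor might act indirectly, and an edit might change transcript abundance, but input normalization accounts for abundance and independent clones make a clonal accident unlikely. One intervention identifies the guide while the other identifies the site, so their agreement is hard to explain without direct binding. Association after lysis is also a weak alternative, given crosslinking and the uncrosslinked discovery controls. We have not shown repression, but a binding control does not require it.

Yes, on those results I would be quite confident that miR-7-loaded AGO2 binds these six sites in these fibroblasts and that they suit the panel. The remaining risk of misassignment is small, and the failure of four other candidates would not weaken the direct evidence for the six that passed. We should go ahead as planned.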